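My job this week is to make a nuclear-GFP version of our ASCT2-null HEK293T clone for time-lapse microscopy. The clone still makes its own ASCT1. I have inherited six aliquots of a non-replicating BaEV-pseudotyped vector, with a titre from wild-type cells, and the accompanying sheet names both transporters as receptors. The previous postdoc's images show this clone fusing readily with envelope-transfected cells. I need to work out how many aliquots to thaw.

Ordinarily I would add half as much vector again, but that assumes the two receptors work about equally well. Human ASCT1 alone supports strong fusion yet very little BaEV vector entry, so my effective titre could be a thousandfold lower. I only need GFP, so I will request a VSV-G version. Failing that, I will test several doses on this clone, subtract the background from identically treated cells lacking both transporters, and size the sort as yield/(positive fraction × recovery). Clones vary, so I need my own measurement before committing the stock.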